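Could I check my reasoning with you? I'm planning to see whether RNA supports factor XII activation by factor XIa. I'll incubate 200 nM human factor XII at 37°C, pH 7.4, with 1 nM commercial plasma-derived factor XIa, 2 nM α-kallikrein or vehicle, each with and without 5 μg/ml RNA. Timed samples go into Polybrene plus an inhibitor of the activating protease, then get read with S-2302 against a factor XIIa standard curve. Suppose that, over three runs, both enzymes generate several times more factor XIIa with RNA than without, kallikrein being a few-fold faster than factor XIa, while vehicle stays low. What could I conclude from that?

Let's follow factor XII from tube to plate. We start with 200 nM zymogen, which can be cut by the added enzyme, by a contaminant, or by factor XIIa itself. Could kallikrein in the factor XIa be responsible, given that their zymogens tend to copurify? If 2 nM kallikrein is only a few-fold faster, we'd need roughly 0.4 to 0.7 nM hiding in 1 nM factor XIa. That would be a grossly impure preparation, and a plausible percent or so falls far short.

Next, RNA can support autoactivation, but our vehicle with RNA stays low. Newly formed factor XIIa may amplify the signal somewhat, so we are measuring net generation, which still depends on the added enzyme.

At the quench, Polybrene displaces protein from RNA, so little product should stay sequestered, and the inhibitor stops further cleavage by the activator. Kallikrein and factor XIa both cleave S-2302, but they are inhibited and present at only 1 to 2 nM, and any remainder would appear at time zero. If some α-factor XIIa is trimmed to the β form, it keeps its catalytic domain and still counts against our standard curve.

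So we can conclude that RNA enhances factor XII activation by both factor XIa and kallikrein several-fold in this purified system. Kallikrein is faster as tested, although the gap per mole is about half as large because we used twice as much. How much this contributes in plasma, with its inhibitors and competing substrates, is a separate question.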